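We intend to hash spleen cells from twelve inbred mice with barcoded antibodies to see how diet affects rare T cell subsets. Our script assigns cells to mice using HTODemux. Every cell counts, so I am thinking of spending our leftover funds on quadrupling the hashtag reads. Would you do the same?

Not yet. Excess depth makes HTODemux and GMM-Demux discard singlets as doublets in CellPlex-tagged lung tumour cells, and hashed splenocytes might be vulnerable too. Whatever the mechanism, the test is the same. Run HTODemux and demux_tags on one barcode set at 1%, 10%, 50% and 100% of your usual reads. If only HTODemux's doublets keep mounting, move to demux_tags, a safer choice than hashedDrops or hashSolo. Inbred mice offer no genotype check, so watch for suspiciously few doublets and many unassigned cells. Noisy tags could justify more reads, but keep your money unless assignments are still improving at full depth.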